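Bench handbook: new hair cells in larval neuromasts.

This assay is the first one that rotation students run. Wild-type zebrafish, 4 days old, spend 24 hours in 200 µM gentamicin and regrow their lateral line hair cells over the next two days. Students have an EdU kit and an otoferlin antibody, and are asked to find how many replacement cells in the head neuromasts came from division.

The exposure lasts a whole day, long enough for precursors to replicate before it ends. EdU started at washout can therefore miss the regenerative increase entirely.

1. Add 500 µM EdU together with the gentamicin, to catch that early replication.
2. Give siblings EdU alone, because growth also labels hair cells.
3. Chase for 48 hours in plain medium, so labeled precursors can differentiate.
4. Stain and count double-positive cells, checking that treated larvae exceed siblings. This check matters because the timing rests on sparse evidence and an inferred explanation.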